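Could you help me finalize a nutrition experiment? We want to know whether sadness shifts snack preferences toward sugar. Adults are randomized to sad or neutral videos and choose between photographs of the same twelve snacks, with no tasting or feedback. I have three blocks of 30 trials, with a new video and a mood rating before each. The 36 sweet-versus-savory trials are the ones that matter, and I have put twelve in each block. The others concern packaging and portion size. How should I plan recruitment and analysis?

Two thirds of your sweet-versus-savory trials come after the second or third video. Those videos may move the ratings as well as ever while having much less influence on snack choices, so fix the order before setting a recruitment target.

First, fill block one with the trials that matter. If you need four fillers to disguise the aim, that leaves room for 26. Open block two with the other ten. Packaging and portion trials go afterward, where you should expect their mood effects to be understated.

Second, cost both schedules with R = Σ w_b × λ^(b−1). Here w_b is the share of key trials in block b, λ is the fraction of the effect retained per block, and R is the pooled effect relative to block one. Recruitment scales roughly as 1/R². Assuming λ = 0.45, your draft gives R = 0.55 and a multiplier of 3.3, while the revision gives 0.85 and 1.4. At λ = 0.7, the multipliers are 1.9 and 1.2.

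Third, use a pilot to decide whether the ten overflow trials remove enough noise to justify the dilution. Choose the schedule with the largest R/√(τ² + p(1−p)/n), where n counts key trials, p is the average proportion of sweet choices, and τ² is the variance of true proportions within groups.

Fourth, preregister the block-one group contrast as primary. Counterbalance snack pairs across blocks and fit a mixed-effects logistic regression with group, block and their interaction. Code block one as zero, so that the group term estimates the initial effect. If you fit a computational model, multiply its mood term by λ^(b−1) and compare it against λ = 1.

Finally, plot group differences in choices by block and by position within blocks. Evidence for the fading is thin, and these λ values are planning assumptions. If your pilot shows a steady effect on choices, spreading the trials is reasonable.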